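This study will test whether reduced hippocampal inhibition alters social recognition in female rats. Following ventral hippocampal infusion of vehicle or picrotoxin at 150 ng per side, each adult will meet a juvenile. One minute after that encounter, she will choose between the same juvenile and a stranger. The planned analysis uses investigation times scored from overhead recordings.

Before attributing lost preference to memory, we will compare first-encounter investigation between treatments and test whether deficits track shakes, twitching or convulsions, scored from infusion onward. This nominally subconvulsive dose, and even 100 ng, can provoke seizure-related signs in most unstressed rats and curtail sampling, making these the first explanations to examine.

Counterbalanced muscimol sessions will test hippocampal dependence, because dorsal inactivation can impair even one-minute object recognition. That evidence comes from males and varies across laboratories, so we will pilot in our females, lowering the dose if signs occur.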